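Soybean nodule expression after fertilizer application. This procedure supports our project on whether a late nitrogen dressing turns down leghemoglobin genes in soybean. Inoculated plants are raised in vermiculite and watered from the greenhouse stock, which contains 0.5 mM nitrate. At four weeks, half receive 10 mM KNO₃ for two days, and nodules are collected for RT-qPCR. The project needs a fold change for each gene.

1. Replace the greenhouse stock with nitrogen-free solution from inoculation onward. This matters most, because nitrate that allows nodulation can still repress leghemoglobin, lowering the baseline and shrinking the apparent response. Effective nodules will supply the nitrogen.
2. For the last two days, give separate groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl. The KCl group reveals salt effects.
3. Harvest everything at one age, since expression changes as nodules mature.
4. Assay each gene with specific primers, because an abundant, less sensitive transcript would dominate a pooled signal.
5. Normalize efficiency-corrected quantities to the geometric mean of two stable reference genes to correct for input. Report changes against 0 mM.
6. Calculate f = 1 − (expression at 0.5 mM / expression at 0 mM). A control that has lost this fraction gives only (1 − f) times the true fold repression.

In Lotus japonicus, expect two days at 0.5 mM to remove roughly one to two thirds of these transcripts. Soybean may differ, so rely on your own f. Protein and nitrogen fixation need separate measurements.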